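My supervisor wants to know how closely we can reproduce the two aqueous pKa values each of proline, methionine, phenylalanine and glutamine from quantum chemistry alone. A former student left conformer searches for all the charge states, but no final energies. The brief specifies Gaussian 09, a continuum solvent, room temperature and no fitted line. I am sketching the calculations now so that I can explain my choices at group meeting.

Most people would reach for IEF-PCM and the biggest affordable basis. With UAKS cavities, both choices tend to push pKa upward. Charge leaks through the cavity boundary, especially from anions and zwitterions, and PCM variants account for it differently. The radii were also fitted with small bases, which probably explains why extra functions seldom help.

I will choose D-PCM and compensate explicitly for the leaked charge. That should be worth about 0.5–1 unit in root-mean-square error, apparently because the high bias recedes. The compensation is what earns the gain, and plain D-PCM would throw it away.

My order of work is as follows.

1. I optimize the best conformer of each cation, zwitterion and anion in water with IEF-PCM/6-31+G* and take thermal corrections from frequencies there. IEF-PCM is fine for this stage.
2. I obtain final energies from `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. The trailing PCM block contains `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Results are very sensitive to the cavity, so I copy these exactly.
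3. I confirm that each output lists the charge compensation and all three nonelectrostatic terms: cavitation, dispersion and repulsion.
4. I repeat everything for water, hydronium and hydroxide. Using computed references lets model errors cancel, which experimental solvation energies might prevent.
5. I assemble free energies in kcal/mol at 298 K, with every species at 1 M. For two waters forming hydronium and hydroxide, ΔG/1.364 − 3.48 should give a pKw near 15–16. Anything far from that sends me back to the inputs.
6. I calculate ΔG for each acid donating a proton to water and report pKa = ΔG/1.364 − 1.74.
7. I compare with handbook values, keeping the signs and treating carboxyl and amino groups separately. Misses of one to two units would be unsurprising.

At the meeting I should say that this preference has support only within amino acids, and other chemistry would need its own check on known analogues. If we ever fit an offset, IEF-PCM or CPCM could match or beat it.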